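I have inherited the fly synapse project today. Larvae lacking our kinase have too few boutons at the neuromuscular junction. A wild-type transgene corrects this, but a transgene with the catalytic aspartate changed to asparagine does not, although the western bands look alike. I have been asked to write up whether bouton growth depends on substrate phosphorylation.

Ordinarily I would declare catalysis necessary, but this substitution might also disrupt conformation. PKCα D463N is primed yet binds ATP over a thousandfold more weakly and behaves abnormally, while equally inactive D463H resembles wild type. Other groups' results are mixed, so I must check our kinase.

I will add another inactive substitution, titrate ATP against both and wild type, compare regulation, and recount boutons at matched expression. Rescue by either makes catalysis dispensable here. If both fail and one is regulated normally, a requirement becomes more credible. Meanwhile, I will write only "failed to rescue."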